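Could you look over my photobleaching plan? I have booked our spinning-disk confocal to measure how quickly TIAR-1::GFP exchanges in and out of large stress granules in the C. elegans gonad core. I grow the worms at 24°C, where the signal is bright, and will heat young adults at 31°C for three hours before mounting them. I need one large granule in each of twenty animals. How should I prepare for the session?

Start a fresh batch at 20°C from hatching, or you will have little to bleach. After growth at 24°C, fewer than one heated worm in ten is likely to contain large core granules, even with oocytes responding normally. Don't count on a short cooling period to fix this. If the signal silences at 20°C, use a TIAR-1 knock-in. Mount immediately after heating. Support for this rearing effect is still narrow, so before your booking, heat one plate from each temperature and confirm that most of the cooler-grown animals offer usable targets.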